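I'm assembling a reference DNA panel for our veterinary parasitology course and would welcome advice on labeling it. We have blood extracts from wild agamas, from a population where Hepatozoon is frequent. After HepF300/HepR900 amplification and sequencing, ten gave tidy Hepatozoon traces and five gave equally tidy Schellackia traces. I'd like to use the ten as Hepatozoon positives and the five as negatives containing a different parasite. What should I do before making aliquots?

Check your five intended negatives first, because any of them may contain Hepatozoon. When Schellackia or another eimeriorinid shares the sample, it tends to win the reaction with these primers, even though Hepatozoon is their design target. A tidy trace only identifies the winner.

1. Label those tubes "Schellackia confirmed, Hepatozoon not yet determined."

2. Run each with a hemogregarine-specific pair such as HEMO, or preferably by melt-curve qPCR, which is better at finding light infections. Establish melting temperatures with known controls, and sequence any sample showing two peaks.

3. Look at smears if you have them. Gamonts disqualify a sample as a negative, whereas a blank smear settles nothing.

4. Use only extracts that test negative in the second molecular assay, labeled "Hepatozoon not detected." Keep the others as examples of co-infection.

Your ten positives are usable, but don't label them free of Schellackia, which all these methods can miss. Evidence on masking is slim, and its strength is unknown. Your students could explore it by sequencing products from defined mixtures of the two templates.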